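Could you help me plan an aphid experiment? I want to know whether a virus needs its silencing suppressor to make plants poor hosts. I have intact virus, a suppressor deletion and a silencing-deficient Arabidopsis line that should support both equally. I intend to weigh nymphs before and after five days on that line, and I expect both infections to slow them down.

Add electrical feeding recordings and a recovery period on healthy wild-type plants, because similar weights can conceal opposite feeding responses. For Myzus persicae US1L on dcl2/4 Arabidopsis, cucumber mosaic virus Fny reduces growth with or without its suppressor, yet only the deletion deters feeding as normal infection does. Other combinations need checking.

Include your normal line too, running mock, intact and deletion treatments in both hosts simultaneously, and confirm titers. Score each against its own mocks. Accept a treatment as representing normal infection only when feeding and recovery match intact virus in normal plants.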